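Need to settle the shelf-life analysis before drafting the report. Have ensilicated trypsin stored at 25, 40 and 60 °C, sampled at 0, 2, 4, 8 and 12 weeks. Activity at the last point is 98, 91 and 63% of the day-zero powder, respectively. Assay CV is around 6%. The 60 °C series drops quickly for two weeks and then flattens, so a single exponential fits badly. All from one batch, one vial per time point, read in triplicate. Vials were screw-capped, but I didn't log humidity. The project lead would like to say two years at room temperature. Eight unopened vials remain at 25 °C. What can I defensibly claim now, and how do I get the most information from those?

You can claim "no detectable activity loss after 12 weeks at 25 °C in one batch (98% retained, assay CV about 6%)". Two years remains a target. Skip Arrhenius extrapolation, because the 40 °C loss is marginal and the 60 °C plateau could reflect a poorly protected fraction or changing moisture.

Open two vials each at 6, 12, 18 and 24 months from day zero. Assay three separately weighed and released portions per vial against fresh trypsin standard, since repeat reads only capture assay noise. Agree a limit now, say 90%, and claim only the tested period over which the regression's one-sided 95% lower confidence bound stays above it.

Keep the packaging unchanged, log humidity and start two more batches, with controls at −80 °C.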